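A veterinary pathologist might reasonably take nuclei stained for Ki-67 in a dog's mast cell tumor to be proliferating tumor cells. However, supporting cells also label, and inflammatory cells can stain nonspecifically. Counting them all can make an inflamed tumor seem to grow faster than it does.

Likewise, a cell biologist may read the marker O4 as proof that rat fat stromal cells have become myelin-forming cells. Yet one reprogramming factor alone induces O4 without full conversion. In each case, altered conditions bring additional cells under a trusted label.

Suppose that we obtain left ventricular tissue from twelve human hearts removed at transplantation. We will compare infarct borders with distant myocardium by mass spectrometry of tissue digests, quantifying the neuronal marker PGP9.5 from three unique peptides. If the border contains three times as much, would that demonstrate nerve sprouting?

Here too, a marker is being trusted in tissue whose state has changed. Injury corresponds to inflammation or reprogramming, and surviving myocytes to the additional labeled cells. Their protein could mimic sprouting even where nerves have declined. Unlike nonspecific staining, this is authentic protein, so unique peptides offer no protection.

The result would establish only more total PGP9.5 (UCHL1). In mice, myocytes produce most of it even in health and account for its increase after infarction, so homogenates cannot quantify nerves. Human myocytes also express it near infarcts, though their baseline share is unknown. Before digestion, set aside blocks from both sites. Stain sections for PGP9.5, troponin T and tyrosine hydroxylase, exclude myocytes from the fiber masks, and report fiber area per myocardial area alongside myocyte size.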